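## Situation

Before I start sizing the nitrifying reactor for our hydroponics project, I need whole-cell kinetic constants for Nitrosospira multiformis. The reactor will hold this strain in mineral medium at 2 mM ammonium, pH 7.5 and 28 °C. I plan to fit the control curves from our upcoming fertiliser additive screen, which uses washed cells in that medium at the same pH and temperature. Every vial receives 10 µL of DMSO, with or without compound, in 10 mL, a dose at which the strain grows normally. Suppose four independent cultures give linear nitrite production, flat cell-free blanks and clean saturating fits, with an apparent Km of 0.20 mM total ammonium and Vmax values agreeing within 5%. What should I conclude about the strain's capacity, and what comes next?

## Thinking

Taken at face value, a Km of 0.20 mM puts your reactor at about 91% of Vmax. The medium, pH and temperature match, so the share of ammonium present as free ammonia, the actual substrate, carries over. Linear production argues against oxygen depletion or washed cells fading during the assay, and the blanks exclude chemical nitrite formation.

That leaves the ingredient the reactor won't contain. Ten microlitres in 10 mL sounds negligible, but it is about 14 mM DMSO, against roughly 4 µM free ammonia at your Km. A vehicle control works in a screen because the solvent appears on both sides of the comparison. You now want an absolute rate, so nothing cancels. I also know, as background biochemistry, that ammonia monooxygenase interacts with many small organic molecules, including sulfur compounds. That makes inhibition plausible, although I don't know its size in this strain.

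Would your results reveal it? Steady, partial inhibition would still give linear traces and clean saturation, and four cultures receiving the same dose would agree just as well. Normal growth is more reassuring, and rules out severe lasting inhibition. But growing cells have days to adjust their enzyme levels, and growth need not be limited by maximum oxidation capacity. Freshly washed cells in a short assay have little chance to compensate.

Would it matter at 2 mM? If DMSO only competes with ammonia, the true Km is lower, but your predicted rate could rise by no more than 10%. If it lowers Vmax, the error passes straight into reactor volume, and these curves cannot tell you whether that has happened.

So I would conclude that you have reproducible constants for cells in 0.1% DMSO, which may underestimate the strain's capacity. They could well prove right, but finding out takes only a few extra vials. Split each washed culture, run the ammonium series with DMSO and with water in its place, and size the reactor from the solvent-free curves. If the pairs agree, the screen controls can be used too.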